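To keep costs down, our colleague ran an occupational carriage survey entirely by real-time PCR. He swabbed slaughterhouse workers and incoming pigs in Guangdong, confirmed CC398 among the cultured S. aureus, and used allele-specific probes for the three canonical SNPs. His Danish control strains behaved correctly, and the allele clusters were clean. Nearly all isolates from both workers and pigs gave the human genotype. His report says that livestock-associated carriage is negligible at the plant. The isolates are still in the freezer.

The pigs themselves typed as human, and they are Chinese pigs. That is the expected result for a regional animal-adapted CC398 clade, which includes MRSA and is distinct from the Western livestock lineage targeted by the probes. Danish controls show that the chemistry works, but cannot expose this gap. So far, he has shown only that classic livestock CC398 is uncommon in his samples.

The report needs the following work.

1. Sequence the frozen isolates and infer a core-genome tree with recombinant regions masked. Include international references and Chinese patient, farm worker and animal genomes. The animal genomes are essential, and methicillin-susceptible ones must stay in because they make up most of the regional clade.
2. Use the probe results solely to label the classic livestock branch, where tet(M) is usual. Calling the whole remainder human would reproduce the PCR error.
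3. Display host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak for all branches.
4. Assign regional livestock ancestry to human-genotype isolates that group with animals, with good support, and lack a complete immune evasion cluster. Corroboration comes from tet(L), erm(B) and aac(6')-aph(2''), frequently together, and sometimes from fexA or a partly type IX-like SCCmec. Assign human ancestry to members of human clades, which generally keep immune evasion genes and whose Chinese hospital MRSA typically have truncated type V SCCmec. Report other placements as unresolved.
5. Before adding PCR targets, compare farm and hospital collections of matching dates. Require presence in at least 70% of isolates and of sequence types from one setting, and in under 30% of each from the other. Farm MRSA may be overwhelmingly CC9, so confirm the targets in CC398.
6. Check that hosts and gene profiles agree throughout each clade. One target is insufficient, since fexA can be missing from pig MRSA and aac(6')-aph(2'') is common in hospital clones.

Few Chinese farm CC398 MRSA have been sampled, so only this reanalysis will show how much his estimate changes. It will establish the ancestry of each worker's isolate, without proving where it was acquired.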